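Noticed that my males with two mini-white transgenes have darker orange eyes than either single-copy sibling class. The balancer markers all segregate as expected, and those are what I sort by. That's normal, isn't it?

Yes, that's normal. Mini-white usually restores only part of the eye pigment, and its effect is roughly additive, so two copies give a darker eye than either alone. With the balancer markers segregating as expected, carry on sorting as you are.

The two single-copy classes may also differ from each other, because the insertion site affects how strongly mini-white is expressed. The darker colour makes a handy second check on your sorting, as long as you compare flies of the same sex and similar age, since eyes darken over the first few days and males are often darker than females.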